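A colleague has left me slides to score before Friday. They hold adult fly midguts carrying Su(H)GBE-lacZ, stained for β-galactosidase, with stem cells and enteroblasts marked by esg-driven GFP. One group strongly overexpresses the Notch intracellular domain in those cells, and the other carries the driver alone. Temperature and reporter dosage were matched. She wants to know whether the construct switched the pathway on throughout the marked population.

This reporter would let me down if I were after the faint baseline activity of normal stem cells, which needs E(spl)mβ-lacZ checked against Notch RNAi. Here, however, she has overexpressed active Notch, and Su(H)GBE-lacZ readily detects strong ectopic activation. Her slides suit the question.

I will image both groups at identical settings, apply one threshold, and compare the fraction of GFP-positive cells with bright staining per gut. If the construct worked, labelling should extend across the marked population, while control labelling should stay largely within enteroblasts.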